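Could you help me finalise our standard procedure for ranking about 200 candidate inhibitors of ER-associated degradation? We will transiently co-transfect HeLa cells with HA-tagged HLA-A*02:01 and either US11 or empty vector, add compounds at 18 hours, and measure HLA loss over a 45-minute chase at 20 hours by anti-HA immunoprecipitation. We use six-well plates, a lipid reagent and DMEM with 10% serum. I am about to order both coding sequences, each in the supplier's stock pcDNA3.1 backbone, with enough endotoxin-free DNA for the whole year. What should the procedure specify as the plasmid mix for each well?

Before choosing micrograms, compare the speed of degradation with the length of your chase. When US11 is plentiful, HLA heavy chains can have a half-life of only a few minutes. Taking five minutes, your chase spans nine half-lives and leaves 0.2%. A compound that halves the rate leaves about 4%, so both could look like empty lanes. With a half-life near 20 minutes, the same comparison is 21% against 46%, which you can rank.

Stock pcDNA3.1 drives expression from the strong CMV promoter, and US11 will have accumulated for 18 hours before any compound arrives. But what does that same promoter do to the HLA supply? A half-life of minutes requires spare capacity in the cell's own ubiquitination and extraction machinery, to which US11 only delivers chains. If HLA floods that machinery, most of the band will survive even in vehicle wells, and adding US11 will not help.

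So the assay could be too fast or too slow, and arithmetic cannot choose between them. The direction comes only from experiment, and the evidence so far is slim: in HeLa, CMV-driven HLA tends to remain largely stable despite abundant US11, probably through saturation. Expressing HLA from the weaker SFFV U3 promoter allows clear degradation. A small dose series will show both whether you have escaped overload and whether enough band remains to rank partial inhibitors.

Put HLA under SFFV U3 and leave US11 in pcDNA3.1, because excess substrate is the greater risk. Start with 0.25 µg HLA plasmid, 1 µg US11 or empty vector, and carrier to 2.5 µg. Before the bulk order, chase 50 to 500 ng of HLA plasmid and fix the lowest dose giving strong, quantifiable US11-dependent loss.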